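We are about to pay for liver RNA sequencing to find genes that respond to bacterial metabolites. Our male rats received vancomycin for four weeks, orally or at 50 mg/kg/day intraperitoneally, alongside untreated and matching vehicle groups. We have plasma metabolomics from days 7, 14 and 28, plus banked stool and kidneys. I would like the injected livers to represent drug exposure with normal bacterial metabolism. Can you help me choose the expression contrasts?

Rats repeatedly given intraperitoneal vancomycin can lose plasma secondary bile acids and hippuric acid much as orally dosed rats do, even though the drug leaves mainly in urine. Bile acids regulate liver genes, so your proposed reference may share the very response you are seeking.

Settle this with the plasma first. Divide each value by the same day's untreated median and take log10. Use a mixed model with treatment and day fixed and animal random, comparing each route with its vehicle. Apply Ward clustering to the t-values of responsive metabolites.

Should the injected profile follow the oral one, with several secondary bile acids down on successive dates, compare each set of livers only with its vehicle. Keep genes shared between routes as possibly microbial.

Do not decide from hippuric acid alone, since it falls broadly with antibiotics and involves host glycine conjugation. Examine those kidneys for injury too. Increased taurine-conjugated primary bile acids are more selective for intestinal exposure, but injected vancomycin may not raise them. Passage into the gut is still inferred, so test the stool for vancomycin and community changes.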